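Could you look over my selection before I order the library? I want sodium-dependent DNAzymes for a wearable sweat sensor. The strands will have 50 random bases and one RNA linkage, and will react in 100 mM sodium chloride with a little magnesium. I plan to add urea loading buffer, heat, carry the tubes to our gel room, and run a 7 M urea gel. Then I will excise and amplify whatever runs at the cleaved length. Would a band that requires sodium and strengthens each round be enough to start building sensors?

No, because uncut DNA can meet both criteria. Sodium in the loading sample lets some guanine-rich strands fold, apparently as quadruplexes, within minutes of cooling. Your walk to the gel room gives them that time. They stay folded in 7 M urea and can run beside the cleaved product, where you would collect and amplify them. A random library contains guanine-rich strands, and those that fold this way can take over the pool, complete with a convincing sodium dependence.

The most valuable change is in how you load, starting with round one.

1. Stop the reaction with enough EDTA to chelate the magnesium.
2. Ethanol-precipitate the DNA and rinse the pellet with 70% ethanol. EDTA does not remove sodium, and potassium, ammonium and lithium support folding too, so swapping salts is no way out.
3. Dissolve the pellet in 7 M urea loading buffer with no added salt.
4. Move the heat block next to the gel, and have the wells ready.
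5. Heat at 90 °C for five minutes and load immediately, alongside full-length and product-length markers.

When a band emerges, divide one reaction in two. Prepare half as you first proposed and half as above, and run them side by side. If desalting and prompt loading weaken the product band and strengthen the full-length band, that points to folding.

Next, make the pool or your best candidates with a different label on each side of the RNA linkage. Cleavage gives two fragments of the predicted sizes with one label each, whereas an intact strand carries both wherever it runs.

If intact strands account for the band, stop advancing that pool. Restarting from an early round with the new preparation is a reasonable attempt at rescue, so freeze some of every round. If the strands really are cut, keep the same loading routine and take the candidates that yield both fragments into sensor development.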